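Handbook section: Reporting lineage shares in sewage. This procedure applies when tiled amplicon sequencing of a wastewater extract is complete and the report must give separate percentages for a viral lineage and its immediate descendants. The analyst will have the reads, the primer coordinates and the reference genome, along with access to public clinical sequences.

Use WEPP to estimate individual genomes (haplotypes) before totaling lineages. Real genomes differ from their lineage's root and can share a relative's mutations, so single-barcode fits can misassign abundance despite ample depth and tight bootstraps.

1. Load the full, lineage-labeled mutation-annotated tree for the sampling period, with inferred ancestors, because candidates must resemble what circulated.
2. Mask bases below Phred 20 and Illumina alleles below 0.5% to limit noise.
3. Place reads by parsimony, select up to 300 well-supported nodes, and expand to about 5,000 candidates with their neighbors. This keeps fitting manageable.
4. Minimize depth-weighted absolute differences between observed and predicted allele frequencies, so well-covered sites count most.
5. Merge haplotypes below 0.5% into their nearest candidate, rarest first, because dropping them together could erase a real cluster. Refit.
6. Add neighbors within two mutations to catch missed genomes. Repeat fitting and merging until stable, for at most ten rounds.
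7. Sum into nonoverlapping lineage groups, including aliased descendants. Pool groups sharing indistinguishable haplotypes, since the reads cannot separate them.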